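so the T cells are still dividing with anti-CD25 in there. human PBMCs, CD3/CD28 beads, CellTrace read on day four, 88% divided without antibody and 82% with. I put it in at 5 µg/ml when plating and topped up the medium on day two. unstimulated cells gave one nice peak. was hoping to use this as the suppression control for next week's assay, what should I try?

Most likely the beads are overpowering the antibody. Strong CD3/CD28 stimulation produces plenty of IL-2 and drives early divisions that barely need it, so anti-CD25 makes an unreliable suppression control. I'd switch controls and pilot this week:

1. Recheck your existing files using division index. Percent divided can hide cells completing fewer rounds, so you may have more suppression than you think.
2. Weaken the stimulus. Try bead-to-cell ratios of 1:1, 1:5 and 1:20, aiming for about 50 to 70% divided, with no added IL-2.
3. Check that your clone blocks IL-2 binding. Basiliximab does, whereas the staining clone M-A251 does not. Use 10 to 20 µg/ml, added 30 minutes before the beads, alongside an isotype control. Include it in the top-up, since plain medium dilutes it.
4. Run rapamycin at 10 and 100 nM from plating, with matched DMSO. This is my pick for next week. Include 100 nM dasatinib if you want near-complete arrest. Cyclosporine is less dependable with strong CD28 costimulation.

If anti-CD25 works only with fewer beads, stimulus strength was the problem. If it fails throughout, go with whichever drug suppresses clearly. Include a viability dye so you don't mistake toxicity for suppression, and use the same donor's cells next week if you can.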